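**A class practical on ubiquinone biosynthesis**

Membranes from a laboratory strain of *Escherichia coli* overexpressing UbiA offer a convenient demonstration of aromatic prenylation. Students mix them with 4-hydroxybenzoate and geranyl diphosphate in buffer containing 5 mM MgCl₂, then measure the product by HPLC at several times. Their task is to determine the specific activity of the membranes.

Keep the magnesium in the buffer, because bacterial UbiA requires it. Divide the blank-corrected initial slope by protein mass to obtain specific activity.

The supplement becomes a liability with a relative, human UBIAD1 in microsomes, where it reduces MK-4 formation from geranylgeranyl diphosphate while promoting the geranyl and farnesyl reactions up to 30 mM. This practical involves neither that enzyme nor the affected donor, so the standard recipe stands. Even for UBIAD1, laboratories report differing behaviour, so check pH and titrate magnesium from zero whenever the preparation or donor changes.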